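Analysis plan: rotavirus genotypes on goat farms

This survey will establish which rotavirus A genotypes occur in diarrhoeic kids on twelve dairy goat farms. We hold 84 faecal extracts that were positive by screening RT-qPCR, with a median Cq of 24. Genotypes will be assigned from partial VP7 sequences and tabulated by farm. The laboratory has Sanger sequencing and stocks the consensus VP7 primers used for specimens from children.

Consensus primers validated in one host may mismatch another host's lineages and miss even strong positives. We will therefore align recent regional ruminant VP7 sequences by lineage and design one pair for each, covering a short, discriminating region. Each will have closely matched 3′ ends and minimal degeneracy, since a more degenerate universal pair would dilute the matching primers. We will pool the pairs in one RT-PCR and sequence the products. The benefit in goats is unproven, so a pilot covering every lineage will set our expected yield. Strong failures that amplify another segment will prompt a primer review before any repeat.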